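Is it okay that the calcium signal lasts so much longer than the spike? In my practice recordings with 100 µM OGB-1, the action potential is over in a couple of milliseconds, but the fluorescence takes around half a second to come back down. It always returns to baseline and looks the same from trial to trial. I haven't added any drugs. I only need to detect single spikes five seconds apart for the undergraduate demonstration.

Yes, that's normal, and half a second is a typical recovery with 100 µM OGB-1. Calcium enters during the brief spike but takes much longer to be pumped away. The dye stretches this further, because it binds calcium tightly and acts as a buffer. With five seconds between spikes, the signal has plenty of time to recover, so I'd keep your settings as they are.

A few things will help on the day:

- Allow 15 to 20 minutes after break-in for the dye to fill the cell, so the responses have settled before the students watch.
- Image a proximal dendrite, about 20 to 50 µm from the soma, where single spikes usually give a larger fractional change than in the cell body.
- Acquire at 20 to 50 frames per second, or keep your line scan, using the lowest light level that gives a clear response. Close the shutter while you talk.
- Save a good practice recording in case the live cell doesn't cooperate.

It's worth showing voltage and fluorescence on the same time axis, since your question makes a good teaching point. The slow decay is what lets relatively slow imaging catch a two-millisecond event. If there's time, fire five spikes at 20 Hz so the students can see the transients add together.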